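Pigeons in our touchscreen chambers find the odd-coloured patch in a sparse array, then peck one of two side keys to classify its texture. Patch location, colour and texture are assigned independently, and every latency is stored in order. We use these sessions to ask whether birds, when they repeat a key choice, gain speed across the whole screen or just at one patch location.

Each latency arises after a string of choices, several of which may leave traces. In people, the newest trace can look strictly local while older ones act elsewhere. The evidence is slender and may not extend to pigeons, so test each bird.

1. Mark key and colour matches (±0.5) for eight earlier trials before discarding any, to preserve the true order.

2. Regress latency on all lags simultaneously, including colour and crossing key match with what the target's location previously held. Allow effects to vary by bird. Using only the last choice could hide transfer.

3. Estimate savings at other locations for the last choice and for a preselected older range, and compare them. A local-only verdict needs both to be demonstrably negligible.

4. Sum the key codes with geometric decay, weighting them uniformly, at identical locations only, or by exp(−distance/σ). Fit each version per bird and compare AIC, because transfer may be partial.

5. Predict reserved sessions and inspect each lag, because the best model can still misplace when transfer occurs.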